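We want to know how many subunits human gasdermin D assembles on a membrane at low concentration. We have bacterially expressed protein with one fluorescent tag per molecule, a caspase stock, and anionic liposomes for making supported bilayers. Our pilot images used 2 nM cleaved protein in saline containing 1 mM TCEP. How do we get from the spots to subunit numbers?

Begin with how a spot arises. Protein must bind, stay through washing, and fluoresce. For assemblies of n subunits, therefore:

observed density = density formed × fraction retained × fraction detected.

Brightness describes only what survives these steps. If assembly fails and uninserted protein washes off, spots disappear without any rise in monomers. A brightness histogram alone can miss that failure, so density must come first.

Next consider what lowers density. For nanomolar mouse gasdermin D, 1 mM TCEP, DTT or 2-mercaptoethanol can do so markedly. Reports vary between laboratories, and human protein may differ, so the buffer needs testing.

1. Prepare matched samples with and without TCEP. For both protein and caspase, carryover equals stock reductant concentration divided by dilution factor. Exchange buffers if needed, since no safe dose is known.
2. Compare dilution-corrected spots per area, including an uncleaved control. Drop TCEP if it lowers the count.
3. Then fit Gaussians at integer multiples of single-fluorophore brightness, correcting for dark tags.

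Finally, protecting cysteines presumes they are free, yet bacterial protein can be S-acylated. Test this by hydroxylamine-dependent thiol capture after N-ethylmaleimide blocking.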